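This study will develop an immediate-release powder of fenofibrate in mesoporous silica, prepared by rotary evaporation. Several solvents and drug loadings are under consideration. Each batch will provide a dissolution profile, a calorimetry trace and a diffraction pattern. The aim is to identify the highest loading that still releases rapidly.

Evaporation temperature will be settled first, because it can influence release more than the solvent does. Batches will be boiled at atmospheric pressure, vented, until visibly free of liquid, and only afterwards dried below 10 mbar for 30 minutes. Conventional evaporation at 40 °C under vacuum leaves some crystals and markedly slower release, so it could understate the usable loading. Heat is thought to keep the drug in solution during pore entry, although this is inferred. No loading will be rejected until hot-processed powder has been assessed by two-hour non-sink dissolution.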